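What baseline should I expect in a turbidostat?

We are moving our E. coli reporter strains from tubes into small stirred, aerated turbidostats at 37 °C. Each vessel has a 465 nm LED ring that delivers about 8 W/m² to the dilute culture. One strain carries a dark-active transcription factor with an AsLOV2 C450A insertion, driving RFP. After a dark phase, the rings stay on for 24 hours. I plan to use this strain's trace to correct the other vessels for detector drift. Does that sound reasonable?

Expect that trace to fall for biological reasons. C450A prevents the usual flavin adduct, which makes it tolerant of brief handling light, but hours of blue illumination can still drive it into a lit-like state, probably by photoreduction. Bubbling and stirring do not guarantee protection.

Multiply irradiance by time: 8 W/m² × 86,400 seconds is about 690 kJ/m², twice a dose that can turn such hybrids off. RFP should then decline as growth dilutes it. If you divide the other traces by this one, you could erase real repression or create apparent induction.

Use the transcription factor without an insert as your drift reference. Run C450A in two vessels, one with its ring off, and follow RFP divided by density throughout. Dark divided by illuminated gives the fold repression. Include a strain lacking the factor for background, and probe the liquid temperature, since warming also inactivates these hybrids.

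The timing and depth of the drop are not established for continuous culture, so let that pair of vessels tell you both.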